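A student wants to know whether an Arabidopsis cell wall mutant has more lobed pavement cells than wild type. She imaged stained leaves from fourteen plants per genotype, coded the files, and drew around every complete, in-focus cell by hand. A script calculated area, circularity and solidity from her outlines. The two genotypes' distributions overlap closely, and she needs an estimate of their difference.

The usual approach compares plant means, which can mislead when automated segmentation drops large, lobed cells. To see why, let f(c) be the distribution of circularity among eligible cells and p(c) their chance of being outlined. The expected measured mean is ∫c p(c) f(c) dc / ∫p(c) f(c) dc. If p falls at low circularity, that mean rises and conceals lobing.

Here every eligible cell was drawn by hand, so p = 1 and the distortion vanishes. She should average within plants and report the genotype difference with its confidence interval, as usual.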